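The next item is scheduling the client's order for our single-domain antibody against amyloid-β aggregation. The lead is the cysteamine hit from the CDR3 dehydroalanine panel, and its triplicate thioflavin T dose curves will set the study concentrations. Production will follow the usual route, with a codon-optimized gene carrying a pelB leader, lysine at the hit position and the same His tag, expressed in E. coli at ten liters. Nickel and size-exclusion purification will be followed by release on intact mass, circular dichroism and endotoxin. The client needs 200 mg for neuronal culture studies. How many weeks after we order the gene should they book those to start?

The molecule we would ship isn't quite the one we tested. Cysteamine adding to dehydroalanine gives thialysine, with sulfur in place of one of lysine's methylenes. The reach is similar, and although the amine is somewhat less basic, both should be mostly charged at neutral pH. On side-chain chemistry alone, lysine is a reasonable substitute.

But dehydroalanine has lost its alpha stereocenter, and the addition generally gives a mixture of L and D residues, whereas E. coli will make only L. Our thioflavin T curves could look the same whether the L form did the work or the D form bent CDR3 into a more active shape. Triplicates of that mixture can't separate the two. We might well find that lysine works, but we have no measurement saying so, and even a modest potency shift would misplace the client's concentrations.

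Could the hit instead reflect the tag or the chemical handling? The tag is unchanged, and the other panel members presumably shared both, so those worry us less. Periplasmic expression is routine for this scaffold, intact mass will catch an uncleaved leader, and endotoxin testing covers the obvious hazard to neurons. Yet a folded, clean, inactive antibody would pass every release test. The client could then see no protection and blame the biology.

For timing, we can estimate two weeks for the gene, two for a small preparation and assay, three for production and purification, and two for release and shipping. The small preparation would also indicate whether we can recover the 20 mg per liter we need.

Allowing a week of slack, we'll tell them to book provisionally for ten weeks after the gene order. We'll confirm around week four, once the lysine protein has been run in thioflavin T dose curves beside the cysteamine hit and the parent antibody. If it retains the improvement, we scale up and set concentrations from its own curves. If it doesn't, the ten-liter run and the booking wait.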